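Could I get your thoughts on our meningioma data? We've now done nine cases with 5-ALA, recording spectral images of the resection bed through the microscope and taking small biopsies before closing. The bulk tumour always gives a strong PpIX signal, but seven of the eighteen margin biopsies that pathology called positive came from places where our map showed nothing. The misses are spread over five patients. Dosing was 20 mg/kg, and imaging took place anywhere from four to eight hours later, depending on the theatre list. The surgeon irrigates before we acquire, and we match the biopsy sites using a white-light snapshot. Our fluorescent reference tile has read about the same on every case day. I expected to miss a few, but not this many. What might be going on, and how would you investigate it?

My best bet is that the missed deposits are too small or too covered to register. Pathology can call a biopsy positive on a few nests of cells, while blue light samples only the top few hundred micrometres. Your stable tile argues against instrument drift, but neither it nor the bright bulk tests sensitivity at the margin.

I'd consider these causes, in order:

1. The tumour is sparse or buried. Nests within dura or bone, or beneath char or a blood film, give little signal. Ask the pathologist for tumour fraction, depth and cautery damage in all eighteen, blinded to the maps. Image before coagulating where possible, and just after suction.
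2. The analysis is hiding weak signal. Dural autofluorescence can swamp PpIX, and a threshold scaled to the bulk will discard it. If your microscope uses a filtered lamp, leaked light can also make the background rise, and a fit that only lets it fall may underestimate weak PpIX. Inspect the spectra at the misses for a 635 nm peak. Refit with a background line free to slope either way, adding a measured dura component if residual structure remains. Judge detection by each pixel's fit uncertainty, and check against pathology-negative sites.
3. The biopsy and map don't coincide. A millimetre or two matters, particularly after irrigation or retraction. See whether the misses lie beside fluorescent patches, and in future record the forceps on the site, with a cube immediately beforehand.
4. The bed has bleached. By closing, it may have had long white-light exposure. Compare illumination times for hits and misses, and image each margin when first exposed.

Timing is less likely, given the consistently bright bulk, but check whether misses cluster at either end of your interval. Hits and misses within one patient would argue against it.

The most useful next experiment is to image each fresh biopsy immediately, on both its surface and a cut face. Signal only on the cut face suggests burial or surface bleaching. A bright surface suggests misregistration, blood or poor viewing geometry in the cavity. If both are dark, suspect sparse or weakly fluorescent tumour, and try a contact probe. Meanwhile, don't treat a dark map as a clear margin.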